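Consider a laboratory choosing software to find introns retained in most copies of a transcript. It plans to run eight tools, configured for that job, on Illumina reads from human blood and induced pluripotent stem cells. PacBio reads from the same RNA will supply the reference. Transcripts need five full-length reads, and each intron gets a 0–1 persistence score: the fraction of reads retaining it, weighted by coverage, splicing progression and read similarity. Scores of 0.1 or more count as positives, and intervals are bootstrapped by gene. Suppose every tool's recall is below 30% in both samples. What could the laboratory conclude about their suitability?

Let's put the two definitions side by side. The tools are configured to find introns retained in most copies, while the reference counts anything with a persistence score of 0.1 or more. That score is weighted, so it isn't exactly a retention fraction, but it can plainly admit minority retention. At the five-read minimum, a single retaining read gives a raw fraction of 0.2. A tool that correctly ignores such an intron may be charged with a miss.

How much would that matter? Suppose, for illustration, we have 100 reference positives and only 20 are retained in most copies. A perfect tool finds those 20 and scores 20% recall. Perfect performance falls below 30% whenever more than 70% of the positives are minority events. Since weak retention is generally much commoner than majority retention, that is entirely plausible. We can't expect the error to cancel, because all eight tools and both samples share the same mismatch. Bootstrapping by gene just puts an interval around the wrong quantity.

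We should also ask whether the platforms see the same molecules. The RNA is shared, but full-length cDNA preparation favours shorter transcripts, so PacBio can undercount forms containing long introns. That mainly removes true positives from the reference, making it a bigger threat to apparent precision and a weaker explanation for uniformly low recall.

So we could conclude that the tools miss most introns scoring at least 0.1, but we could not conclude that they are unsuitable for finding majority retention. We should redefine positives as introns retained in more than half of the full-length reads, require enough reads to support that classification, and recompute recall and precision, also checking by intron length. If recall stays low for clearly majority-retained introns with good Illumina coverage, we then have real evidence against the tools.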